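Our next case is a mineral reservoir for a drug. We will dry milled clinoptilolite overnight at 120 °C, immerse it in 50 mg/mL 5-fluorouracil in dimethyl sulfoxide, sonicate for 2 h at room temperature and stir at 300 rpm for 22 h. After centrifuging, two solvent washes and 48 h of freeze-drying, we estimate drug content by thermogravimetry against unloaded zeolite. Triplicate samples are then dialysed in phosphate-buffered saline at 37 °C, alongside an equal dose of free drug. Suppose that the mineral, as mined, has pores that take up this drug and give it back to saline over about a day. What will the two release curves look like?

The two washes might seem to threaten the load, since they can dissolve the drug. However, they last minutes, while the pores take about a day to empty, so we expect them mainly to remove surface drug. The curves should therefore separate clearly. Free drug will rise steeply and level off within roughly a few hours, limited by the dialysis membrane. The zeolite curve will climb more slowly, with little initial burst, and flatten at around a day. Its plateau may fall short of the nominal dose if thermogravimetry has counted retained solvent as drug, but we will still see sustained release from the mineral beside rapid release from the control.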